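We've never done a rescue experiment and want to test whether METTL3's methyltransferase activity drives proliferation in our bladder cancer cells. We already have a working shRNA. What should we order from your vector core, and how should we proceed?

Order four matched lentiviral constructs: shRNA-resistant wild-type METTL3, the same construct carrying the catalytic mutations D395A/W398A (human numbering), a second mutant inactivated by another route, and empty vector. For the second, try a single substitution at a SAM contact outside the catalytic motif, chosen from the structure. Its inactivity will need checking. It's worth having because a mutation can also disturb shape or partner binding, and so fail to rescue even when catalysis is dispensable.

Ask for a moderate promoter such as PGK, a small N-terminal FLAG tag, a different selection marker from your shRNA's, and full sequence verification. Send the core your shRNA target sequence. If it lies in a UTR, the coding sequence alone is already resistant. Otherwise, request five or six silent changes across the site.

1. Run an antibiotic kill curve while you wait. For blasticidin, try 2 to 15 µg/ml.
2. Transduce the rescue constructs first, at an MOI of about 0.3, and select for 7 to 10 days. Keep pools to avoid clonal growth differences, and freeze some early.
3. Add METTL3 or non-targeting shRNA to each pool, giving eight conditions.
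4. Blot for METTL3 after five to seven days, aiming for all rescue proteins near the endogenous level. Include METTL14, which depends on METTL3 for stability and should recover with each protein.
5. Measure m6A by LC-MS/MS or ELISA. Use two rounds of poly(A) selection, because rRNA carries METTL3-independent m6A that can mask the change. Only wild type should restore it.
6. Count cells over five days in three independent experiments, with a 10 to 14 day colony assay as a second readout.

If wild type restores growth and neither equally expressed mutant does, proliferation probably needs the methyltransferase activity, but confirm with the inhibitor below. If either mutant rescues while its m6A stays low, even if the other fails, a non-catalytic role is likely, such as promoting translation. If nothing rescues, check expression and m6A recovery before suspecting an off-target shRNA effect.

If knockdown cells grow too poorly to expand, switch to a doxycycline-inducible shRNA, which also limits selection for escapers. You can get an early, independent answer while the vectors are being made by treating parental cells with the METTL3 inhibitor STM2457 at about 0.5 to 20 µM for six days.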